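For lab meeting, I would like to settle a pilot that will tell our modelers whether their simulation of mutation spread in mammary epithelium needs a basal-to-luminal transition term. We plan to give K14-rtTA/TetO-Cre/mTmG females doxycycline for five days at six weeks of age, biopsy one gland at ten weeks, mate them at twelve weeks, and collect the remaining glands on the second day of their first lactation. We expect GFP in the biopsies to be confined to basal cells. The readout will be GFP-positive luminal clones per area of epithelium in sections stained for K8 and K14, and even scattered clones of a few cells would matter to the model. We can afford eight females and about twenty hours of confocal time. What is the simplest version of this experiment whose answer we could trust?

What would a GFP-positive luminal clone have to mean? It shows a basal origin only if Cre acted solely in basal cells. A pulse-chase assumes that recombination stops when doxycycline clears, yet these animals carry rtTA and TetO-Cre through pregnancy, when the epithelium expands enormously and changes its gene expression. Rare doxycycline-independent recombination in luminal cells, harmless when tracing a bulk population, could produce exactly the scattered clones that matter here.

Doesn't the biopsy cover that? It tests specificity at ten weeks, but cannot see leak that begins afterwards. For that I need females of the same genotype that never receive doxycycline and go through the same surgery, pregnancy and lactation.

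Could lingering doxycycline be the problem instead? I doubt it, with about five weeks between withdrawal and mating. Could the pulse label a few K14-expressing luminal cells in the pubertal gland? Yes, and the biopsy addresses this, although only down to the frequency its sampled area can exclude.

Could I mistake a basal cell for a luminal one? Membrane GFP in thin myoepithelial processes lies against luminal cells, but the planned stains and confocal imaging should resolve that. A real event has GFP surrounding a K8-positive, K14-negative cell, including its apical surface.

Can I spare animals for controls? Eight treated females would improve detection, but leave any rare positive ambiguous. I would therefore treat five and keep three littermates off doxycycline, with everything else as planned. I would spend four confocal hours on biopsies and two on each female's lactating tissue (4 + 8 × 2 = 20), scoring comparable areas blind and comparing by animal.

What do I expect? With moderate confidence, I expect few or no luminal clones and no excess over controls, in which case the modelers can omit the term and use an upper bound adjusted for basal labeling efficiency. A consistent excess with clean biopsies would justify a provisional term, whereas a difference of one or two clones would not.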